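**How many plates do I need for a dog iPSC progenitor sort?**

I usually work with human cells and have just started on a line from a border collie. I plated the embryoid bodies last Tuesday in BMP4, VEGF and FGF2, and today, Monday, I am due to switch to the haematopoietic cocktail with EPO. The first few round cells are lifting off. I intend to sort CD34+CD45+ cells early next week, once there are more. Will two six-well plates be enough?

**Best answer:** Try to get on the sorter tomorrow. Today is your day 6, and in this dog protocol the double-positive cells are most evident today and tomorrow. By Thursday, day 9, they may have disappeared. It feels too soon, but they start forming before the new cocktail has had time to act. Next week you would have far more floating cells, mostly heading down the erythroid route.

When you change the medium today, spin down the floaters and return them. Tomorrow, combine them with the gently dissociated attached cells and take the live, single CD34+CD45+ events. Pooling is only a sensible precaution, as the best fraction is not established.

There is no dependable yield figure, and the schedule itself comes from limited evidence. Stain a spare well today and on each day through Thursday, checking the two fractions separately. Multiply viable cells per well by the proportion that is double-positive, then divide your target number by the peak yield to estimate the wells required, allowing extra for sorting losses. Any shortfall calls for more plates next time. Bear in mind that these appear to be primitive progenitors, with no proof of definitive stem cell identity.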